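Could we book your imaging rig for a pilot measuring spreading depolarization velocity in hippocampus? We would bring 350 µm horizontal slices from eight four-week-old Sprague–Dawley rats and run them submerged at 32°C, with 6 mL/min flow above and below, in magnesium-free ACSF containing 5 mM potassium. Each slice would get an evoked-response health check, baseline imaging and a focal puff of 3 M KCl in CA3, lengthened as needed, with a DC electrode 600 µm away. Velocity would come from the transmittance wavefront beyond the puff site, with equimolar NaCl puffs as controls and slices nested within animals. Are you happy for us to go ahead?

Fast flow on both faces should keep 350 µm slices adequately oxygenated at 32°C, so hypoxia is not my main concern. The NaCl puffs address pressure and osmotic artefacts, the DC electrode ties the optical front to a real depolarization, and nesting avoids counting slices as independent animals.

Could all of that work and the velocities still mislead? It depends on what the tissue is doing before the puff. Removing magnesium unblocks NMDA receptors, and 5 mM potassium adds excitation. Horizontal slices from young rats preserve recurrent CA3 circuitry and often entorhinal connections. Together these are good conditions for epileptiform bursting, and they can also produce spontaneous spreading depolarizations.

Does the pilot depend on whether they do so here? It does not, because each measured wave is started deliberately. Focal 3 M KCl is a strong trigger, the puff can be lengthened until it works, and the excitable bath should help the wave propagate. Slices that never depolarize unprovoked can still supply a velocity.

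Nor should background activity be mistaken for the result. The triggered front starts at the pipette at a known time and advances at millimetres per minute, with a large DC shift as it passes the electrode. Epileptiform bursts spread much faster and give smaller signals. Baseline imaging and the DC trace will show the state of the tissue before each puff, so the means of recognising a disturbed trial are already in place. The velocities will describe this particular medium, which is a reasonable scope for a pilot, and eight animals should give a useful first estimate of their spread.

Yes, book the rig and go ahead as planned, simply logging any seizure-like or other spontaneous events alongside each measurement.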